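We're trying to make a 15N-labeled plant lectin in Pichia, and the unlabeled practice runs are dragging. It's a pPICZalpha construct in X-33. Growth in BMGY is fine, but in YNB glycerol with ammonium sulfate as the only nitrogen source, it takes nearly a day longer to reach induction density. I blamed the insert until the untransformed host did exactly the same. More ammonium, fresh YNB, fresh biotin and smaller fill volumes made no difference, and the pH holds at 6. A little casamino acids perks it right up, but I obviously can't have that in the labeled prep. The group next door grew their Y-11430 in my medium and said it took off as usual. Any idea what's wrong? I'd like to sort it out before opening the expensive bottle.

Your host is probably short of histidine. Although sold as wild type, X-33 descends from the auxotroph GS115 and has a partly defective His4 (C557G), so it grows slowly unless histidine is supplied, as it is in BMGY and casamino acids. Its other mutations or a bad freezer stock are less likely causes.

Grow your X-33 and Y-11430 side by side in your medium with and without 40 mg/L L-histidine, starting washed cells at OD 0.1.

- If histidine speeds up only X-33, move the construct into Y-11430, checking its transfer terms first. I'd start that now, since pPICZalpha needs no auxotrophy. Electroporate 5 to 10 µg of linearized plasmid, select on 100 µg/mL Zeocin and screen about a dozen clones in minimal medium.
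- If histidine doesn't help, try another lab's X-33 to check your stock. Moving to Y-11430 should work either way.
- If time is short, keep your clone and allow the extra day, or use a larger starter grown in labeled medium. Slow growth won't reduce enrichment, so this is fine if the lectin yield is adequate.

Ordinary histidine in the real prep would leave the lectin's histidines largely unlabeled, so use it only if you can spare those signals. Fully 15N-labeled histidine avoids that at extra cost. Either way, allow roughly 15 mg per gram of dry cells.

Before opening the bottle, rehearse through induction at the ammonium sulfate concentration you can afford, comparing perhaps 2, 5 and 10 g/L. Use YNB without amino acids or ammonium sulfate, since the ordinary kind would dilute your label. Then run a small culture labeled during both growth and induction, and check incorporation by mass spectrometry.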